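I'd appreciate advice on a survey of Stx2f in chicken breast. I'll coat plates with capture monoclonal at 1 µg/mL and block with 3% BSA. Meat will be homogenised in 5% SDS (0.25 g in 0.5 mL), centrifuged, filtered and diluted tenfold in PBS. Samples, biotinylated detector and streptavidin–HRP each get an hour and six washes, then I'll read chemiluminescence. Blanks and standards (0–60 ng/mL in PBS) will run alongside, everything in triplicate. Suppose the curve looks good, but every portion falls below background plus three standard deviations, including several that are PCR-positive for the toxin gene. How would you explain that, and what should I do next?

Let's work backwards from the blank-looking wells. Our good curve shows that the antibodies and detection reagents work on toxin in PBS. The standards never meet the extraction buffer, however, so they cannot tell us whether toxin in a meat sample would survive and be captured.

We homogenise in 5% SDS and dilute tenfold, leaving roughly 0.4 to 0.5% in the well. Meat protein binds some, but centrifuging and filtering won't remove dissolved detergent. The initial extraction is likely to unfold the toxin and separate its subunits. We then leave the capture antibody for an hour in enough SDS to impair binding and potentially strip the coating. Many sandwich assays suffer at a small fraction of that concentration, and later washes can't recover toxin that was never captured. Near-total signal loss is quite plausible.

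Could the chicken itself interfere? Fat and protein can suppress binding or raise background, but diluted, clarified extract would more likely cost us some sensitivity than erase every signal. Raised background also fits poorly with uniformly low readings.

We should also remember that PCR detects a gene, and bacteria on chilled meat may make little toxin. Those portions could truly be below detection, particularly after our roughly thirtyfold overall dilution. But this extraction would probably give the same result even with substantial toxin present.

So our leading explanation is SDS-induced assay failure, and we cannot report these portions as toxin-negative. We should spike negative chicken before extraction and compare the current method with homogenisation in PBS, alongside standards in 0.5% SDS and in SDS-free chicken extract. That separates detergent damage from meat interference. Once recovery is acceptable, we re-extract retained meat without SDS and use matrix-matched standards and blanks to set the detection limit. Further dilution of the old extracts may not restore denatured toxin.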